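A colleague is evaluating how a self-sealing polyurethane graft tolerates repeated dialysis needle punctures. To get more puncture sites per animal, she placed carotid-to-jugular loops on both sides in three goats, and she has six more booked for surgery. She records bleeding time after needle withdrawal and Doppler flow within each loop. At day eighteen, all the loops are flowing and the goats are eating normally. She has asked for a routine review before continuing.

The most urgent measurement is missing, because nobody has looked at the jugulars. Arteriovenous grafts tend to narrow the vein near the anastomosis, and there is no reason to assume polyurethane is exempt. With both sides affected, drainage of the head can fail and the brain can swell by roughly week four. Open loops and a good appetite do not exclude that process.

She should image both outflow veins in the three goats now, and weekly thereafter along with the loops. Narrowing of both requires a prompt visit from the veterinarian and more frequent checks, without waiting for occlusion. Neurological humane endpoints should be agreed today, and caretakers should treat dullness, swelling of the head, head pressing, unsteady gait, blindness or seizures as emergencies.

The remaining goats should receive one loop each, on a randomized side, with the other jugular preserved. If she adds a control material, that should be randomized too. She will have fewer puncture sites and may still see stenosis, but each animal keeps a healthy route for drainage. A group this small can establish feasibility only.

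Should two loops be essential, further surgery ought to wait until the first goats are well past four weeks. Enrollment is then the number needed divided by (1 − p), where p is the expected fraction lost. With a tentative p of one third, finishing with six takes nine.

Any failed loop needs sections through the venous anastomosis and downstream vein before it is recorded as puncture-related thrombosis, since neointimal hyperplasia may be responsible. Any early death needs a brain examination. Patency should be calculated from all loops implanted, as survivors give an optimistic picture.

This advice is precautionary and rests on limited evidence that is inconsistent across laboratories. She should test it against her own serial vein diameters and adjust p accordingly.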